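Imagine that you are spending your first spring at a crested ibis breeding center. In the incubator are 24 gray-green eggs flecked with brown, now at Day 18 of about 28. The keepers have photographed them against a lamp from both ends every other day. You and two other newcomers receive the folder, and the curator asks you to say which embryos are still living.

Those brown flecks on a colored shell are what an experienced candler would notice first. In a photograph, fine vessels can disappear behind such a shell, and you may never see a blood ring. Insist on vessels, as you might with a hen's egg, and you risk writing off living ibises.

So open the blunt-end picture and look where the bright air space meets the dark contents. If the line is clean and smooth, call the embryo alive. If it is smeared, call it not alive, because breakdown after death blurs that line. Set poor pictures aside. The line sharpens during roughly the second week, so it is usable at Day 18, although it would have told you little at Day 5.

If you hesitate, check the pointed end, where an evenly dark shadow with a definite outline favors life. Infertile eggs look smeared too, so go back to Days 4–6 for the growing shadow that marks fertility.

This approach rests on slender evidence, and beginners often disagree. Test yourselves blind on known eggs, and let a senior keeper recandle before anything is discarded.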